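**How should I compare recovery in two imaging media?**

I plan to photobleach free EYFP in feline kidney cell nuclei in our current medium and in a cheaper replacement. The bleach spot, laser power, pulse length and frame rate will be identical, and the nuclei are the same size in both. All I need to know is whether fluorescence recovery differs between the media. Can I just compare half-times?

Yes, half-times suit this job.

Trouble with nuclear EYFP starts when people convert recovery into one diffusion coefficient and read it as the speed of most molecules. That value depends on the model, and a small slow pool is one possible reason for it to shift. Evidence for the pool varies from lab to lab, so anyone making that claim should simulate their bleach and check the fit in each condition.

You are asking only whether recovery differs, with settings and nuclear sizes matched. A half-time answers that without assuming anything about pools.

Subtract background, correct for fading during imaging, and normalise each trace to its prebleach level. Find the intensity midway between the first postbleach value and the plateau, then interpolate the time from the end of the bleach to that intensity. Repeat with independent cultures, measuring both media in each session, and treat those cultures as your replicates.

Report the difference in half-time with its confidence interval, and word your conclusion in terms of faster or slower recovery.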